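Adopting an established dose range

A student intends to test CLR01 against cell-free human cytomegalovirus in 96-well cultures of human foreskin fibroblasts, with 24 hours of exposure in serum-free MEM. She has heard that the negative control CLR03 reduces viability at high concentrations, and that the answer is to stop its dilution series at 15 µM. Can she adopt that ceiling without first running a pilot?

She can, because these are the cells, medium and exposure for which the ceiling is established. CLR03 depresses metabolic viability here above roughly 17 µM, while CLR01 is tolerated at 50 µM, so full matching would leave the upper doses without an inert control. Changing those conditions would call for a pilot.

She should proceed with vehicle and both compounds at 5 and 15 µM to establish specificity, confirming alongside that CLR03 resembles vehicle in viability, cell number and infection. She should report CLR01 at 25 and 50 µM against vehicle alone.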